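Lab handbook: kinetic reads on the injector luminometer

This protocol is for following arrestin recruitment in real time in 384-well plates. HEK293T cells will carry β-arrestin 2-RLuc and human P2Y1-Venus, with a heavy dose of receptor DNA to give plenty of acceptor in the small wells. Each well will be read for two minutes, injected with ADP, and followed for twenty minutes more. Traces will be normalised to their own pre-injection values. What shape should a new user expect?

Expect an essentially flat trace. Highly expressed P2Y1 has recruited arrestin before the injection, and normalising each well conceals how high it started. Prepare the run as follows.

1. Inspect unnormalised ratios against cells with tagged arrestin alone, because this reveals the raised baseline.

2. Transfect the planned receptor dose and 10-fold and 100-fold reductions, because the ADP response appears with less receptor.

3. Hold arrestin DNA constant and confirm steady donor counts, so that only the receptor varies.

4. Inject vehicle, 10 µM ADP or 10 µM MRS2179 into separate wells at each level. Compare each ligand with vehicle at 15 minutes, which allows for drift and injection effects.

5. Look for a downward trace with the inverse agonist MRS2179 at high expression and an upward trace with ADP at lower expression. Together they confirm that the starting signal hid the response.

6. Record agonist kinetics at the level with the clearest reproducible rise. Use the heavy dose for inverse agonists, since they need a baseline to reduce.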